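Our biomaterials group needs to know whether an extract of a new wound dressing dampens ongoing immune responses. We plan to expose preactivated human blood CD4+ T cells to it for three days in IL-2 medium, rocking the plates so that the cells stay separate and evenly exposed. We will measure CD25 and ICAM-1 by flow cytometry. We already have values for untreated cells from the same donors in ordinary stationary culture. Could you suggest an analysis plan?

Put a blank control on the rocker beside the extract. Days of rocking are likely to reduce CD25 and ICAM-1 on their own, and prior activation plus IL-2 does not guarantee protection. Against your existing values, a harmless dressing could look immunosuppressive.

Prepare the blank by taking medium through the extraction without any dressing. Activate a fresh batch from each donor and assign it to rocked blank, rocked extract, unrocked blank and unrocked extract, keeping plates, volumes and densities alike. Read both markers at setup and on days two and three. Take median fluorescence from the entire live singlet gate, and note percent positive, survival and clustering too.

Your measure of the dressing's effect is log2(extract / blank), calculated per donor within each motion condition. Separately, log2(rocked blank / unrocked blank) tells you what the handling did, and I expect it to be negative. Claim suppression only if the extract falls below its own matched blank.

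The effect of motion is not well documented, and groups have had differing results, so try the two blanks first to see how your setup behaves.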